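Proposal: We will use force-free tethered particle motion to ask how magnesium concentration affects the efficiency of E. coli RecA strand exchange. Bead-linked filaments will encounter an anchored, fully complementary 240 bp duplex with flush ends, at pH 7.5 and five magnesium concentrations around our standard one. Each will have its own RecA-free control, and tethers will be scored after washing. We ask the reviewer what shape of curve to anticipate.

Review: Magnesium might alter bead sticking, but the matched controls will account for that.

My concern is that the whole curve rests on opening a short, immobilized, entirely paired molecule. Strands seldom gain entry to targets of this kind, probably because nothing is exposed for them to pair with first. Where the substrate sets so low a ceiling, other influences become hard to see.

At standard magnesium, your flush-ended duplex should give almost no exchange. I can't say whether another concentration would rescue it, but I suspect a curve lying along the background, which could wrongly suggest that magnesium matters little. Even at pH 6.5, such targets convert only about 5% of encounters.

Please keep the 240-nucleotide anchored strand and shorten its partner to the central 166 nucleotides. That leaves 37 single-stranded bases at each end, complementary to the invader. Gel-purify the annealed hybrid. Under standard conditions, expect 10–20% stable tethers and about 1% without RecA, which gives room to see a rise or a fall. As magnesium could also affect annealing to the tails, verify the trend by following bead release from the outgoing strand.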